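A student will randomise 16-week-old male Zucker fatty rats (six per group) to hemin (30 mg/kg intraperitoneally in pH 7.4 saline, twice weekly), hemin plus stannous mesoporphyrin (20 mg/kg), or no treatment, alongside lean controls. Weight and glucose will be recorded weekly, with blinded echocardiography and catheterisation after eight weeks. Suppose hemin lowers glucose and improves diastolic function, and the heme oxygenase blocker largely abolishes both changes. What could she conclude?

Twice a week, a treated rat is restrained and receives an irritant, poorly soluble iron porphyrin into its abdomen, while an untreated rat experiences neither. Discomfort could reduce feeding, which would itself lower glucose in a hyperphagic animal. However, rats given the blocker receive the same hemin and at least as much handling, yet lose the benefit. Nonspecific irritation should persist in that group, so it is an unlikely main explanation, and the weekly weights would reveal a substantial sustained fall in intake.

Over the following hours, absorbed hemin induces heme oxygenase-1, and the response lasts for days. Repeated dosing can therefore plausibly maintain an effect between injections. By the final examination, the heart has experienced eight weeks of altered metabolism, whose consequences should outlast the handling and anaesthesia shared by all groups.

In the combination group, stannous mesoporphyrin inhibits basal as well as induced heme oxygenase. Without a blocker-only group, independent harm that offsets hemin's benefit cannot be excluded. To overturn the reading, though, an unrelated action would need to worsen both glucose and diastolic function by about as much as hemin improved them. Inhibition of the enzyme that hemin is known to induce is the simpler explanation, provided those rats remain otherwise well.

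She could reasonably conclude that hemin lowers glucose and improves diastolic function in male Zucker fatty rats, and that both effects probably depend largely on heme oxygenase activity. The lean controls show how far each measure returns towards normal. The result does not identify the isoform or protective product, or show that the heart benefits directly rather than through improved metabolism or loading. Tissue enzyme activity and a blocker-only group would strengthen the mechanistic attribution.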